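A cytometrist would assume that switching off the ultraviolet laser silences an ultraviolet-excited drug. Yet the inhibitor trans-Ned 19 can still brighten the channel used for green fluorescent protein. Cells with no reporter then cross the threshold for positives, more of them at each higher dose.

I read something similar about drug tests on red fluorescent parasites inside macrophages. Certain plant flavonols add light that passes for surviving parasites, probably because compound held in the cells fluoresces. In both assays, something chosen for its biological action also registers on the detector.

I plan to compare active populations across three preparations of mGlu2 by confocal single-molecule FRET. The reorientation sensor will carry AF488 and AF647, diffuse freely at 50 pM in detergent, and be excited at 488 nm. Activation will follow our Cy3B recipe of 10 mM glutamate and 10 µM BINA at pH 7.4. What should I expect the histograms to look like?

I too will have a drug sitting in the beam, at a wavelength for which its dose was never chosen. A detector counts any light in its band, whatever the source. BINA corresponds to the inhibitor and the flavonols, and my dyes to the reporters, except that BINA outnumbers my receptor 200,000-fold.

It does raise the background at 488 nm, probably by fluorescence, although the evidence comes from one setup. So I expect poorly resolved histograms, with the flashes from single receptors partly buried. Uncorrected donor-channel background would also lower apparent FRET, and I might blame a sound preparation.

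The cytometrist can move a threshold, but no correction will return bursts that I never detected. I'll drop BINA to 1 µM, which with 10 mM glutamate keeps bursts distinguishable and still gives full reorientation. I'll record protein-free blanks with and without it at working power, then subtract each channel's background rate multiplied by the burst duration.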